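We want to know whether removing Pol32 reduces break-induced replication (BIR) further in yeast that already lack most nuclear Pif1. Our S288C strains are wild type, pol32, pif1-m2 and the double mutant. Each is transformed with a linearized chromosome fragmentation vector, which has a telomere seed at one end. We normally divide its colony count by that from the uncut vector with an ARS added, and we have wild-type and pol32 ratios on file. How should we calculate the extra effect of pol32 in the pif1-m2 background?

Start from what produces a colony. For a fixed amount of DNA, let C be the competence of a cell preparation and B the chance of completing BIR. After correction for the fraction plated, the linear vector gives L = a × C × B colonies, where a is a constant for that DNA.

The circle gives K = b × C × E, where b is its own constant and E is its chance of being established and maintained. Therefore:

L/K = (a/b) × B/E.

Competence cancels, but E remains. Ratios compare BIR fairly only when E is similar across strains.

Needing no repair does not guarantee this. An ARS circle carrying a telomere seed can transform wild type and pol32 yet give no colonies in pif1-m2, probably because Pif1 acts on telomeric DNA. If E is zero, the ratio is undefined, and heavier plating is unlikely to help. If E falls by half, apparent BIR doubles. Nor can you assume that the error cancels between your two pif1-m2 strains.

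You therefore need a different denominator:

1. Choose a CEN/ARS plasmid with the same marker and no telomeric sequence.
2. For all four strains, give one portion of competent cells 100 ng of this plasmid and another 100 ng of linear vector.
3. Set dilutions from a pilot, and inspect raw control counts before dividing.
4. Calculate R = (linear colonies/fraction plated)/(seed-free colonies/fraction plated).
5. Over at least three independent experiments, compare R(double)/R(pif1-m2) with R(pol32)/R(wild type). A first quotient reliably below one indicates a further defect, and similar quotients suggest multiplicative effects.

Leave out the ratios on file. Changing the plasmid changes b, so a better-transforming control lowers every R without any change in BIR.

The failure is known for one vector in S288C, and its mechanism is untested. You can check yours by piloting both circles, plating the whole seed-bearing transformation for each pif1-m2 strain.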